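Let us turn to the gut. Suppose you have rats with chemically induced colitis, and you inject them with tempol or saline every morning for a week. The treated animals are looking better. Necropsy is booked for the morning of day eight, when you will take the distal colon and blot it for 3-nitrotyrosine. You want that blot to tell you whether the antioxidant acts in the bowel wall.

Give one more injection on day eight, saline controls included, and freeze each colon about 30 minutes later. Why? Tempol is short-acting, and nitrated protein need not keep a record of its protection. In inflamed mouse skin, the signal falls within half an hour of a dose and returns to diseased levels by the next day, even while pathology improves. Sampling a day after dosing could therefore miss the entire effect. That timing is unconfirmed in rat colon, so pilot early, intermediate and pre-dose collections, and report your interval.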